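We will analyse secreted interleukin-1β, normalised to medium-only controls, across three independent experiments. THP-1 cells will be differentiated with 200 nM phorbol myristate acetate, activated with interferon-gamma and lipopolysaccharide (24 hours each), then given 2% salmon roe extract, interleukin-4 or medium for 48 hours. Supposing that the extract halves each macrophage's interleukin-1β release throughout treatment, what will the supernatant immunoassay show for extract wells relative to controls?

The assay measures accumulated interleukin-1β per volume, which reflects release per cell, cell number and anything present when treatment began. The ratio to controls will follow release per cell if the other contributions match or are small.

Carryover from activation is one possible difference between that ratio and the true effect. A shared background does not cancel on division: if leftover cytokine equalled the controls' new release, a true halving would read as 75%. However, giving extract, interleukin-4 or medium as the next stage ordinarily means replacing the activation medium. With a rinse, leftover cytokine should be a small fraction of the following 48 hours' output. Declining secretion after stimulus withdrawal does not distort the ratio, because the halving applies throughout.

Cell number could also differ, since roe extract supplies nutrients that controls lack. Erasing the effect would require twice as many secreting cells, averaged over the period of release. THP-1 cells treated with 200 nM phorbol ester are largely growth-arrested, and all wells start from the same activated population. Better survival is possible, but much of the release should occur early, before numbers diverge greatly. Even a 20% advantage would only give a reading of 60%.

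Finally, the extract is present in the samples but absent from controls and standards, so assay interference would not cancel. At 2%, usually diluted further for measurement, a large effect on a sandwich immunoassay is unlikely, and salmon interleukin-1β is too divergent to be a likely cross-reactant. Spiking standard into cell-free extract medium would check recovery.

Extract wells should therefore show about half the interleukin-1β concentration of medium-only controls, a normalised value near 0.5, with the activation medium replaced at the start of treatment.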